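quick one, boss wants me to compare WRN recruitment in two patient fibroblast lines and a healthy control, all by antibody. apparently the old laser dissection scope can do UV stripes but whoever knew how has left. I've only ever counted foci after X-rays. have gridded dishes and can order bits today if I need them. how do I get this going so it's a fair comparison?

Get stripes working in the healthy line first, then compare all three side by side. Ask whoever oversees the scope for a safety induction and the wavelength, usually 337 or 355 nm. Check that your dishes have coverslip glass bottoms, since ordinary plastic spoils the focus. Order those if needed, plus BrdU, anti-BrdU, and validated WRN and γH2AX antibodies from different species.

Give subconfluent cells 10 µM BrdU for 24 to 48 hours. Draw lines across nuclei at several powers, fix in 4% PFA, and choose the lowest giving crisp γH2AX and measurable WRN. If WRN is faint, try two minutes of cold 0.2% Triton before fixing. If bright nucleoli still hide the stripes, 40 nM actinomycin D for 1 hour before irradiation may release WRN by inhibiting RNA polymerase I. High doses also block polymerase II and may impair recruitment. Pilot it with drug-free and drug-only dishes, and use it only if all three lines release WRN equally.

The main trap is that slower-growing patient cells incorporate less BrdU, so they get less damage. Match passage and confluence, and check incorporation in spare dishes. If it differs, sensitise with Hoechst instead (about 1 to 10 µg/ml for 10 minutes) and retitrate.

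Try 10, 30 and 60 minutes, with about 50 cells per line and time, on three separate days. Record grid squares, rotate the order of lines and keep settings identical. Score blind, using γH2AX to outline each stripe and dividing its WRN intensity by the remaining nucleoplasm, excluding the WRN-rich nucleoli. Report γH2AX and total nuclear WRN too, so less damage or protein isn't mistaken for poor recruitment.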